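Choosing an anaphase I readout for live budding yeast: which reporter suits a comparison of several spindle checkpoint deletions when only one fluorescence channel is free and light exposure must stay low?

I'd use Spc42 tagged with GFP or mNeonGreen and score the onset of rapid spindle elongation. The spindle pole bodies are compact spots that need little light, and one channel gives you both ends of metaphase: pole separation starts the clock and elongation stops it. That matters because meiotic entry varies far more than the differences you're likely to be measuring. This clock may miss the slower approach to metaphase I in mad1Δ and mad2Δ, so report it as metaphase duration only.

Start with stacks of seven to nine slices about 1 µm apart, every three to five minutes at 30°C, using 50 to 100 ms exposures, low power and 2 × 2 binning if your pixel size allows. Measure pole distance in 3D and call anaphase at the first frame of a sustained rise. Avoid a fixed length cutoff, since mutants with poor attachments can have longer metaphase spindles. If your free channel is red, Spc42-mCherry works too.

The alternatives each suit a different need.

- Rec8-GFP is better if spindle behaviour is abnormal, and is worth using in companion strains to validate your elongation calls. Score abrupt bulk loss, since a pericentromeric pool remains.
- Cdc14-GFP is bright and easy to score, but I'd avoid it here. In mad1Δ and mad2Δ, unlike wild type and mad3Δ, release often precedes even metaphase I kinetochore splitting, which can exaggerate their acceleration.
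- Pds1-GFP loss is the most direct readout of APC/C activation, which the checkpoint controls. It's dimmer and needs more light, so I'd save it for confirming your key result.
- GFP-Tub1 shows spindle assembly and breakdown, but tagged tubulin can perturb microtubules, which is a concern in checkpoint mutants.
- Htb2-mCherry needs very little light, but nuclear division is a late readout that segregation problems can delay.

Image wild type alongside the mutants in every session, with identical tags, and aim for at least 50 cells per strain in each of three experiments. First check that the tag leaves spore viability unchanged in each deletion, and that imaged cells finish both divisions as often as those in an unexposed field. If light is still a problem, cut power or slices before lengthening the interval.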